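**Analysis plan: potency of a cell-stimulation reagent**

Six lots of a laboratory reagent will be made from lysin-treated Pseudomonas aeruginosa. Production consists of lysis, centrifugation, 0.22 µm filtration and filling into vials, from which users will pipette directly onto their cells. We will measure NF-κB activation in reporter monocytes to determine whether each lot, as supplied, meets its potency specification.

**Test material.** We will assay the contents of finished vials. Filtration can mislead when the question concerns everything in a supernatant from killed bacteria: after P. aeruginosa is killed with GRC-ML07, a 0.22 µm membrane eliminates the supernatant's NF-κB activity. Such questions call for unfiltered material shown to be sterile on agar. Here, users receive only filtrate. Anything left on the membrane, for whatever reason, is absent from the product, and counting it would overstate potency.

**Measurements.** Following the routine sterility test, each lot will be serially diluted. We will add 20 µL per well to 50,000 monocytes in 180 µL and read the reporter at 20 hours. Every plate will carry buffer, lysin-only and reference wells, and cell viability will be recorded.

**Analysis.** Responses will be expressed relative to buffer and compared with the reference over the unsaturated range. A baseline response in a valid assay will count as an inactive lot.

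**Decision.** Each lot will pass or fail on the potency of its filtered, vialed material.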